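Does keeping a sample cold keep it the same? During hours of chilled incubation in cell extract, a shortened protein can be destroyed while its full-length counterpart survives, possibly by the proteasome. It then captures less of its partner and is misjudged as a weak binder. Wherever reactions remain possible, the material tested may differ from the material prepared.

Consider a worked case.

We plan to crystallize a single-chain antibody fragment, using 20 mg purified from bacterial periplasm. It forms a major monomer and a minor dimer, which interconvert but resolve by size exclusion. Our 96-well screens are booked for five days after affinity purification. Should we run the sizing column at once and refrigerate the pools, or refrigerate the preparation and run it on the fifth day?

Storage corresponds to the incubation, and each isolated pool to the vulnerable protein. Pools separated early may become mixtures, so a crystallizable form could be scored as a failure. Since subunits are rearranging and nothing need be destroyed, the remedy lies in timing, and an inhibitor would not help.

Choose the late column. A minor dimer can become predominant within days at 4 °C, and only one freshly separated species may crystallize. For antibody fragments this needs checking. Store the preparation at several mg/mL and measure the dimer fraction daily, separating early and flash-freezing if aggregates grow. Otherwise, fractionate on day five, omit the valley, and immediately give both pools the same screens.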